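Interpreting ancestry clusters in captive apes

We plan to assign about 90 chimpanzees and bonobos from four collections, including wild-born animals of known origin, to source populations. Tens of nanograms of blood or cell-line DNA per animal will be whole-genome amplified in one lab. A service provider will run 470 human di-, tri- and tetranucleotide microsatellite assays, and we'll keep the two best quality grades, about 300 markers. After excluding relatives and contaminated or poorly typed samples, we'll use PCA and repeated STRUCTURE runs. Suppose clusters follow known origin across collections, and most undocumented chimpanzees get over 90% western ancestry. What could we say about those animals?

The ancestry signal starts as inherited repeat lengths in blood or cultured cells. Cell lines can acquire repeat mutations or lose chromosome segments, but these affect scattered loci and have no reason to imitate western alleles. Ten nanograms contains roughly 3,000 haploid genomes, so both alleles should enter whole-genome amplification in abundance unless the DNA is badly degraded. Uneven amplification can still leave one behind occasionally, while slippage can turn some product into stutter peaks.

The next loss occurs at the human primers. Chimpanzee and bonobo sequences differ from ours by a little over 1%, so some primer sites will mismatch, producing failed assays or null alleles that make heterozygotes look homozygous. Quality grading removes the worst assays, though some nulls will survive. Flanking insertions or deletions can also shift fragment sizes, but these are inherited and are measured alike in reference and undocumented animals.

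Could the remaining miscalls manufacture western ancestry? They would have to favour western-typical alleles across many of the 300 loci, specifically in the undocumented animals. Sporadic dropout mostly adds noise, and western chimpanzees are strongly differentiated from central and eastern ones. Moreover, clusters that follow known origin across collections show that the geographic signal survives this same workflow. A shift of a few percentage points is plausible, but wholesale misassignment is not.

Finally, STRUCTURE apportions ancestry among the populations represented. Ancestry from an unsampled source, such as Nigeria-Cameroon chimpanzees if absent, could be allocated to its nearest relative. That limits how finely the label can be read, without undermining the separation from central and eastern populations.

Those animals can therefore be described as predominantly of western chimpanzee ancestry, relative to the reference populations sampled. The result does not establish birthplace or prove unmixed descent, and small non-western fractions should be called admixture only where their uncertainty intervals support it.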